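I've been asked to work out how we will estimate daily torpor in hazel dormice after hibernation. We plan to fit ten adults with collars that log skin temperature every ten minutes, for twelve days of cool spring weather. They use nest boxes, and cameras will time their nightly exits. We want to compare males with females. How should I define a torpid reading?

Any individual threshold needs a sample of the animal's normal state, and I'd be taking that sample from an animal that may seldom be in it. A control affected by the thing under test absorbs the difference it should reveal. I recall a yeast repair assay in which the control plasmid fails in one mutant, probably owing to its telomere repeats. Dividing by a reduced colony count can hide a repair defect.

My equivalent is a chilly "normal" reading. It would pull down the threshold and shorten the bouts, most of all in whichever sex stays colder, possibly erasing a real difference.

In bats at cool sites, skin can remain cold for days and even at emergence, so neither the mode nor the exit reading guarantees warmth. For dormice that is a suspicion, which I can test by comparing both values with each animal's warm plateaus. I'll start from the bat alternative, the 80th percentile of all an individual's readings minus 3°C, and verify that the percentile really sits on those plateaus. Since the numbers are unvalidated, I'll also try a higher percentile and other margins, and treat durations from persistently cold animals as lower bounds.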